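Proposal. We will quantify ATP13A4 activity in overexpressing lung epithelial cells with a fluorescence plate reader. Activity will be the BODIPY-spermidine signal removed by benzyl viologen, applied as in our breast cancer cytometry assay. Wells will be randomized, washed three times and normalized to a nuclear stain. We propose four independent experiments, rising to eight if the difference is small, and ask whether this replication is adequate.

Review. Uneven cell number is the usual objection to plate assays, and the nuclear normalization deals with it. The replication plan, though, rests on an effect size imported with an inhibitor from another cell type. A drug's effect on a multistep pathway depends on whether the cell needs the step that it hits. Where the cell does not, the expected difference is zero, and further replicates merely estimate zero more precisely.

Should benzyl viologen miss in these lung cells, the authors would double their workload and then report, with tight confidence limits, that ATP13A4 does little. I cannot say that it will miss, but the risk is concrete. It reduces native uptake in a breast cancer line and yet has no detectable effect in breast epithelial cells overexpressing ATP13A4, perhaps because its target is a cell-specific step ahead of the pump.

The competing substrate MGBG reduces uptake in both of those settings and should be the leading candidate here. Before fixing the sample size, pilot a 30-minute pretreatment at 10 µM against benzyl viologen and vehicle, using parental, wild-type and catalytically dead D486N cells. Follow with 1 µM probe for two hours and a viability check. If MGBG is suitable, the gap between wild-type and mutant signals should narrow, even if native uptake also falls in the controls. Then redefine activity as wild-type vehicle minus mutant vehicle, and set the number of experiments from the variability of that difference.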